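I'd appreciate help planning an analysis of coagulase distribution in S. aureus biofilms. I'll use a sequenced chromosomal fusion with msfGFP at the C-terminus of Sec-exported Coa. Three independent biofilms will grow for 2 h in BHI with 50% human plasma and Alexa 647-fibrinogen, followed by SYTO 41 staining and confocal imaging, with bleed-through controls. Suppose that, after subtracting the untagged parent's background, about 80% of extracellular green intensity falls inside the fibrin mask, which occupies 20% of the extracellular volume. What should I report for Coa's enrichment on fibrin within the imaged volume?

Coa is exported unfolded through Sec, and superfolder GFP folds well enough afterwards to report where the protein goes. Outside the cell, Coa activates prothrombin through its N-terminal domains and binds fibrinogen through regions that include its C-terminal repeats, so it is expected to accumulate on the fibrin it generates. With the parent's background subtracted and bleed-through controlled, green intensity is roughly proportional to the amount of tag in each region.

The tag could in principle be clipped off, leaving you imaging free msfGFP. However, free msfGFP has no particular affinity for fibrin and would diffuse across a field of view in seconds to minutes. Spread evenly, it would put about 20% of its signal in a mask occupying 20% of the volume, so it cannot explain your 80%. Any free tag that survived background subtraction would pull the result towards no enrichment. The strong concentration you describe indicates that most of the signal comes from tag still attached to fibrin-associated Coa.

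Report a fourfold enrichment on fibrin relative to a uniform distribution through the imaged extracellular volume, calculated as 0.80/0.20. If you also want to compare fibrin directly with the space around it, the relative intensity per unit volume is 4 inside the mask and 0.20/0.80, or 0.25, outside, which gives a 16-fold ratio. Both numbers are correct, so state which reference you are using.

Calculate the enrichment separately for each biofilm, using the same rule for thresholding the Alexa 647 channel, and give the mean and spread of the three values. Suitable wording would be: "About 80% of extracellular Coa-msfGFP fluorescence lay within the fibrin mask, which occupied 20% of the imaged extracellular volume, corresponding to a fourfold enrichment over a uniform distribution."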